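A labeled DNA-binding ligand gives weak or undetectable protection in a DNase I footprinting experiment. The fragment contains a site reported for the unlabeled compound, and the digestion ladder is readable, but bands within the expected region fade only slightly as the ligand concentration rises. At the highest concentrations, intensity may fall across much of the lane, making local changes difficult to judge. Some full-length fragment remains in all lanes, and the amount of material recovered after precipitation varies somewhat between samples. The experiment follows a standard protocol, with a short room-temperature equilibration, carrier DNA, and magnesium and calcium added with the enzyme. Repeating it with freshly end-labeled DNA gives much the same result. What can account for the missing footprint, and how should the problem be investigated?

The likeliest explanation is low occupancy, because the label has weakened binding or carrier DNA is soaking up the ligand. The quickest test is to titrate labeled and unlabeled compounds side by side, from about 1 nM to 10 µM, with and without carrier. If only the parent protects, the label is responsible, and a longer linker or different attachment point is needed. If omitting carrier restores protection, leave it out until the stop solution.

If both compounds fail, suspect the conditions. Equilibration can take hours at low concentrations, so compare the usual incubation with an overnight one. Include magnesium and calcium from the start so that adding enzyme does not disturb the equilibrium, and reduce them to 1 to 2 mM if necessary, retitrating the DNase. Aim for at least 70% uncut DNA, since some remaining full-length material does not guarantee single-hit digestion.

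Dye conjugates also aggregate and stick to plastic, so check the stock by absorbance and use low-binding tubes.

The general fading at high concentrations could be nonspecific binding, enzyme inhibition or poor recovery. The first two increase the uncut fraction, whereas losses weaken the full-length band too. Precipitate with glycogen, load equal counts, and normalize to bands outside the site, which may reveal a partial footprint.

If protection remains marginal, measure binding to a short duplex containing the site by melting or fluorescence titration. If labeling removed or neutralized a group that contacts DNA, also test variants of the site and scan the whole lane for new footprints. Such a group can both favor the reported site and exclude others, so the conjugate might now prefer a sequence the parent rejects.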